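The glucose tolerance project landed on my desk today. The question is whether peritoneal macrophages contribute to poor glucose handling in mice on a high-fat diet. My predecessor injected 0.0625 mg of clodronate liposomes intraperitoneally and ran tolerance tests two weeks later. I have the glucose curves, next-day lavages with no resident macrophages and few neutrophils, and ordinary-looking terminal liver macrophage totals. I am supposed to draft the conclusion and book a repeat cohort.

Glucose handling depends on the liver, and those totals cannot clear it. This dose avoids obvious inflammation yet destroys most Kupffer cells within a day, after which initially TIM4-negative recruits restore the numbers. The omentum probably loses some macrophages as well.

I need to measure this in obese animals, so I will examine both tissues against controls at 24 hours and on testing day. I will count all F4/80-high, CD11b-intermediate liver cells, then ask what proportion carry TIM4. Unless returning purified cavity macrophages reverses any glucose effect, my draft will say that depletion involved multiple tissues.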